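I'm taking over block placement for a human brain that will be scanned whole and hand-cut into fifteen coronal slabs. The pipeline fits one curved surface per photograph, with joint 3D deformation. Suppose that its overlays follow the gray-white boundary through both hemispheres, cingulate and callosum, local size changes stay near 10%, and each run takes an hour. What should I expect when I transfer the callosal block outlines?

One surface for two hemispheres is a built-in assumption, and when such an assumption fails, the remaining parameters bend to cover for it. Here failure would mean the two sides lying at different MRI depths, probably from sliding during the cut. The fit would stretch the wrong anatomy into place, and my callosal outlines would land off target.

That requires a step too abrupt for the surface to follow, which leaves contours mismatched on one side or at the midline. A good overall score wouldn't exclude it. But these overlays would agree in exactly those places, with only ordinary amounts of stretching. Those are the conditions in which a bilateral fit suffices.

I should therefore expect the outlines to land on the corresponding callosal tissue. I'll keep the pipeline's mapping and transfer them as planned.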